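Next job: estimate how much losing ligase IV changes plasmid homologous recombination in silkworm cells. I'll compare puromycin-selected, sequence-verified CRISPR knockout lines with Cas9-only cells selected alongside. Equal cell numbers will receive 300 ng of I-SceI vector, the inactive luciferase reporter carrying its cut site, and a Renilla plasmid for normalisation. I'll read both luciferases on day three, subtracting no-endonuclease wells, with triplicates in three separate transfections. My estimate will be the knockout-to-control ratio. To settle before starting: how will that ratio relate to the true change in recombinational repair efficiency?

The main thing that must cancel between your lines is the number of reporter molecules cut. If the knockouts made more I-SceI, they could give more luciferase without repairing any better. However, the nuclease, reporter and Renilla plasmids enter together, so Renilla tracks differences in delivery, cell number and general expression. A spurious twofold result would require roughly a twofold difference in cutting that Renilla missed. Ligase IV has no evident role in selectively expressing I-SceI, and both populations have been through Cas9 expression and selection, so that is unlikely.

The knockouts might also have more spontaneous recombination or reporter leakage, but each line's own no-endonuclease wells account for this, provided you normalise to Renilla before subtracting. Breaks that escape end joining and become available for recombination are part of the effect you want to measure.

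I would expect the ratio to be a fair estimate of the true fold change in break-induced plasmid recombination, with no substantial bias in either direction. It will probably exceed one, because a competing repair route has been removed. Go ahead as planned, and report it as the relative yield of recombined plasmid at day three.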